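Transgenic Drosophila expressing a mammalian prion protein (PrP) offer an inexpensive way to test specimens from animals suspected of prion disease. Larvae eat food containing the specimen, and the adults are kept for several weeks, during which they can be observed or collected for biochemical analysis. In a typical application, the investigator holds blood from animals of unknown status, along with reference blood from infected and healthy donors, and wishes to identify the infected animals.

Judge blood samples by the flies' climbing decline and survival. Although infected brain causes both illness and RT-QuIC seeding in fly heads, infected blood causes illness without detectable seeding, so a readout validated on brain gives false negatives. Measure climbing repeatedly and fit one slope per vial. A sample is presumptively positive when PrP flies decline significantly faster than with identically handled uninfected blood, while non-PrP flies sharing the driver do not. Shorter survival adds support. Because the evidence rests on few donors, check performance with blinded reference bloods and confirm positives independently.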